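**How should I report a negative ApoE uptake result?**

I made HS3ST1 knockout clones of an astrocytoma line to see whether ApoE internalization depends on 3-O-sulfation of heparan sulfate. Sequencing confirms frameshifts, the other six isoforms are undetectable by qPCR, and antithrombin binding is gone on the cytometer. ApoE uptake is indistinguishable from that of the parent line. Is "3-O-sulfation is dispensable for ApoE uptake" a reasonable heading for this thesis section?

Your only readout of the sugar itself is antithrombin, which binds just a subset of 3-O-sulfated motifs. The qPCR cannot fill that gap, since products may be present without detectable transcripts. A clone like yours can lose one structure and retain the bulk of the total. Few data address how general this is, and the source of the remainder is unknown.

Use the heading "ApoE uptake persists without HS3ST1-dependent antithrombin-binding sites," and state that other 3-O-sulfated motifs remain candidates.

To see what your clones kept, protease-digest roughly four million cells per genotype, add a carbon-13 recovery standard, and isolate and desalt the heparan sulfate, using anion exchange for the isolation. Add carbon-13 standards for several 3-O-sulfated motifs before cutting with heparin lyases I and II, and labeled disaccharides afterward. Label with 2-aminoacridone and run LC-MS/MS. Above all, measure tetrasaccharides along with disaccharides, or you will miss many sites. Multiply each native-to-standard area ratio by the amount spiked, check recovery and the other sulfation positions, and compare genotypes. Only the structures that vanished can be called dispensable.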